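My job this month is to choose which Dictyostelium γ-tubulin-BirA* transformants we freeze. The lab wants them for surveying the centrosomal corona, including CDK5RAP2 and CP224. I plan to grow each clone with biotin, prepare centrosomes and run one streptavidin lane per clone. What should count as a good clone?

I am tempted to pick whichever has a heavy band at the fusion's size, since self-labeling is commonly the strongest signal. Here that rule could cost me every working clone. This fusion is faint in isolated centrosomes even while it puts plenty of biotin on CDK5RAP2.

So I need microscopy to show that it reaches the centrosome, a BirA*-only lane to define background, and antibodies to tell me which band is which. Correct position and labeling of neighbors will be my pass criteria. A clone with nothing above background gets checked for expression, ligase activity and biotin supply.

The survey needs the same care. Should CP224 be weak, I will request a strain with BirA* on CP224 and blot both strains beside the control. A correctly localized CP224 fusion giving a distinct γ-tubulin band above background would support the pair. If it labels only other proteins, we will need another method.

For the freezer, I will take the clones that localize and label CDK5RAP2, however weak their own bands look.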